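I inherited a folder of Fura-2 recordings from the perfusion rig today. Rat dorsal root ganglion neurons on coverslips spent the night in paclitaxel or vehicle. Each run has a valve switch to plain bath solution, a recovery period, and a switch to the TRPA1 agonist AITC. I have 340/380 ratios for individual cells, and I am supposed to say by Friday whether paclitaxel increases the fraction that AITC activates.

The valve switch catches my eye, because it can jolt the flow. If paclitaxel makes neurons sensitive to that, my blank contains real transients, and thresholds built on it will miss AITC responders.

I'll fix one limit in ratio units, between pooled vehicle blank noise and obvious responses. Each coverslip's AITC threshold will be its blank ratio change's mean + 3 SD or that limit, whichever is smaller. Blank responses above the limit get their own tally as flow sensitivity. This rule is untested on our rig, so I'll shift the limit and see whether my answer holds.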